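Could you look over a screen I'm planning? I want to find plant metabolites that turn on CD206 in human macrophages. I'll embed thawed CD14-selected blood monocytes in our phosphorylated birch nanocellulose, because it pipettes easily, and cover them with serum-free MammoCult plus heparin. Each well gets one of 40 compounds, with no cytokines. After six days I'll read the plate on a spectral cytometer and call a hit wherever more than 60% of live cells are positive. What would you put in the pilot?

Test the gel alone first. Under these conditions, phosphorylated nanocellulose makes about four in five monocytes CD206-positive, comparable to M-CSF plus IL-4 on plastic. Inactive compounds could all pass your cutoff, and real inducers would have little room to show themselves. Unmodified gel stays near the plastic baseline of one in five, which suits your screen much better. Don't assume that a carboxylated or sulfated gel is neutral, since they seem to fall in between, by uncertain margins.

Preparations may differ, so check yours this way.

1. Split cells from about three donors among phosphorylated gel, unmodified gel, untreated plastic and plastic with cytokines. Include your compound vehicle throughout, and keep heparin at 4 µg/mL.
2. Start with autoclaved 0.5% (w/v) gels of 0.1–0.2 kPa storage modulus. About 0.84 mmol/g phosphate is a level known to induce CD206.
3. Blend one part 10× PBS with 19 parts gel. Add one part concentrated cells to 20 parts of this, for 2 million cells per mL.
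4. Dispense 40–50 µL per well of a 96-well plate and top up to 200 µL with medium. Seed the plastic wells with 100,000 cells each.
5. Give the cytokine wells 50 ng/mL M-CSF immediately. On day three, feed all wells 100 µL of medium and give the cytokine wells 20 ng/mL IL-4.
6. On day six, take off the medium and incubate each gel with 100 µL of 5 mg/mL cellulase for one hour at 37 °C.
7. Measure live-cell yield and CD206. Compare conditions donor by donor, as brightness varies a lot.

If the phosphorylated gel yields enough live cells, clearly beats untreated plastic and approaches the cytokine wells, save it as a cytokine-free source of M2-like cells. Run the screen in unmodified gel once its low baseline and cell yield check out, and score hits against each donor's vehicle wells.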